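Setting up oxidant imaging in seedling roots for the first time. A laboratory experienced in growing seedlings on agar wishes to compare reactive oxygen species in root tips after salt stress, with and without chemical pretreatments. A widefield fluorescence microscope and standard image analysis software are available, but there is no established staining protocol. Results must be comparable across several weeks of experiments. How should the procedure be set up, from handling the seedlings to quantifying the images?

Start with H2DCFDA staining on a strict timetable, and include untreated and salt-only controls in every session. It is cheap and works with a GFP filter, though it reports general oxidation rather than a particular species. These starting conditions suit Arabidopsis.

- Grow seedlings vertically on half-strength MS for five days and experiment at the same time of day. Lift them under the cotyledons into mesh baskets and allow an hour's recovery in liquid medium, since touching roots triggers oxidant production.

- Pretreat for 30 to 60 minutes, then apply 100 to 150 mM NaCl. Test vehicle and each pretreatment with and without salt. Pilot 15, 30 and 60 minutes of stress, then fix one time.

- Stain for the final 15 minutes in darkness with 10 µM dye in MES-buffered medium at about pH 6, freshly diluted from single-use frozen DMSO aliquots. Rinse twice and mount with a coverslip spacer, keeping the salt concentration unchanged. Stagger samples so each is imaged within five minutes.

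- Focus in brightfield at 10x and take one fluorescence exposure, because excitation itself oxidizes the dye. Set exposure so that a positive control, such as 1 mM hydrogen peroxide, stays below saturation, then lock all settings. Include unstained roots, and image a fluorescent reference slide each session to track lamp drift.

- On coded raw images, outline a fixed region in brightfield, such as the terminal 500 µm. Measure mean fluorescence and subtract background and autofluorescence.

- Use 10 to 15 roots per group in at least three independent experiments, each containing every condition. Analyze log intensities with day as a block, and plot values relative to that day's control.

Check any effective pretreatment with fluorescein diacetate, since altered uptake, esterase activity or pH can mimic an antioxidant effect. If salt lowers the signal, look for membrane damage with propidium iodide. Dihydroethidium is a useful second stain, while roGFP2-Orp1 plants are better for time courses if you have both excitation filters.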